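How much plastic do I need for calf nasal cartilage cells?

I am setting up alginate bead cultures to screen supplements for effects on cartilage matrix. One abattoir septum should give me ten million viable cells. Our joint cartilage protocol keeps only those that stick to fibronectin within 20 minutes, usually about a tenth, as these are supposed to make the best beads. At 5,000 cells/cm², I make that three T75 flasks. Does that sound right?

You could need nearer fifteen, and your screen may not need the fibronectin step at all.

Joint figures can be about fivefold too low for septum, at least in humans, where around half the cells can stick. Use area = viable input × attached fraction ÷ seeding density. A provisional fraction of 0.55 gives 1,100 cm². Ordering for 0.70 gives 1,400 cm², or nineteen T75s.

Those fractions are not established for cattle, and even the human evidence is limited and inconsistent between labs. Run a small pilot first. Count what comes off in the supernatant and washes, subtract it from what went on, and verify with microscope counts, because pipetting losses exaggerate attachment.

As for better beads, sticking does not make a cell a progenitor. Attached human septal cells have no demonstrated edge over unsorted ones in growth or matrix, and the usual stem cell markers rise either way.

Make beads from attached, unattached and unsorted cells at equal passage, using several calves. After 21 days, assess glycosaminoglycan content and matrix staining. Include collagens I and II, since reports on their expression disagree. If attached cells do no better, screen with the whole digest.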